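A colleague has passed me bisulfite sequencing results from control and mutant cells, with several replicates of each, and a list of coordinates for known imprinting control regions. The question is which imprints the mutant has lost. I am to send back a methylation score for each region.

Those coordinates are approximate, so strict overlap could drop nearly all of a well-covered locus's signal. Before scoring or blaming coverage, I'll plot every covered CpG, including gaps between intervals and 1–2 kb flanks. Wherever the imprint pattern continues across replicates (controls near 50%, mutants far lower), I'll merge or extend, stopping where pattern or coverage ends. Then I'll average all adequately covered CpGs within the same boundaries for every sample and report both versions. Picking edges from these samples can inflate loss, so important revisions need independent lines.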